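A marker is only known to be exclusive where someone has looked. That links both of today's readings.

Axons growing from cultured retina are measured by staining for βIII-tubulin. After the blood supply has been interrupted, more glial support cells crawl out, some with the same protein, and they get scored as regrowth.

A supposedly neuron-only gene switch, the synapsin promoter, can also drive expression in most inner hair cells of the newborn gerbil ear, possibly because the local dose is high. Thin sections easily miss them.

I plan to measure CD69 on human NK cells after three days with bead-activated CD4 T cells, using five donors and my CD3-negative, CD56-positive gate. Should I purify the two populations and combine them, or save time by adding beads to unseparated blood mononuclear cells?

I too am taking an identity rule into new surroundings, where other cells may carry the marker. CD3 is my tubulin or promoter, and NK cells are my glia or hair cells. But I reject positives, so I would lose cells, probably the most activated.

Activated T cells pass CD3 to NK cells, leaving about 6–40% positive. Adding CD4 exclusion won't help, because NK cells can become CD4-dim. So I'll purify, which lets me mark them beforehand. After checking purity, I'll give them 5 µM CFSE for 10–15 minutes at room temperature, quench, wash and mix. Every live, CFSE-positive singlet will count, regardless of CD3 or CD4.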